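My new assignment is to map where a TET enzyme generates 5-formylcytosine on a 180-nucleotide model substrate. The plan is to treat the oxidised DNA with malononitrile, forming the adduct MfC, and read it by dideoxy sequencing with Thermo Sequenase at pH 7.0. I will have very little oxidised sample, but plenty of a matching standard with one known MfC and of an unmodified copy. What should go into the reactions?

My instinct is to supply extra dATP, since MfC is supposed to read as T. That would be a poor choice. On templates of around 50 nucleotides, this enzyme adds either A or G at the adduct and pauses after A, leaving bands without any terminator. Favouring G weakens those bands without erasing them.

At 180 nucleotides I expect similar trouble, but the standards will have to show me that the benefit carries over. I will extend both without terminators in two mixes. One will have 75 µM of every dNTP. The other will have 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. I am looking for less MfC-specific stall relative to full-length product.

For the map, I need more than four lanes, because ddGTP termination can make MfC look like C. I will add a reaction with 112.5 µM 3,7-dideaza-ddATP and count only bands clearly stronger than those in a terminator-free lane.

The standards go first, and the TET sample gets the G-rich mix if it wins.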